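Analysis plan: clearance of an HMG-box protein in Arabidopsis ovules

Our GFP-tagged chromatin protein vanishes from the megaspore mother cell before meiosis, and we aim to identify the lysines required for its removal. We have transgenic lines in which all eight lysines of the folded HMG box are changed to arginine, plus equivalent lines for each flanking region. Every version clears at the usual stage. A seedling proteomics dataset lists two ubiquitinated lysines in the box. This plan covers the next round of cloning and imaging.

The HMG box will remain a candidate, because one substitution may stabilize the protein while the other seven cancel its effect. Additional lines would share that bias. We will therefore mutate the two ubiquitinated lysines individually and as a pair, leaving the rest intact, and score the fraction of stage-matched cells retaining GFP in each independent line. Each variant's brightness will be compared with wild type before clearance begins. Disappearance of an already dim variant will count as especially uninformative, although normal brightness will not rule out a masked effect.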